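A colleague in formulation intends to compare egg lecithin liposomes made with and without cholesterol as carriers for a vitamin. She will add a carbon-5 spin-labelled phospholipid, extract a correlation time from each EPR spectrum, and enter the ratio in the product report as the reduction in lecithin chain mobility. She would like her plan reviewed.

That ratio describes the label. In simulated fluid DPPC, cholesterol slows such a probe about twofold, while the host segment gains order with little change in effective correlation time. Results differ between labs, and unsaturated lipids remain an open case, so she should check by simulating both labelled formulations. She should follow the normals to the nitroxide's C–N–C plane and the host's carbon-5 H–C–H plane, fitting each second-rank autocorrelation separately for order (plateau) and time (decay). Unless both times change by the same factor within small errors, the report should say "probe mobility".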